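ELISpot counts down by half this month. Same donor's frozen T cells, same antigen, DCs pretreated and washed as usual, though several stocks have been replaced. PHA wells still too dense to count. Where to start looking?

Start with the replaced stocks, especially serum, GM-CSF, IL-4 and the DC pretreatment or maturation reagents. Saturated PHA wells can hide a twofold loss, so detection remains suspect too.

Compare old (or borrowed) and new stocks on one plate:

1. Test the DC reagents by preparing DCs with each set, checking viability, CD86 and HLA-DR.
2. Test assay medium and serum using one DC batch.
3. Test antibodies, conjugate and substrate using PHA wells with a few thousand cells, so spots are countable. Fainter spots point here, or to a new plate lot.

Swap reagents individually within whichever group restores the counts, then reserve a good lot. If none does, try fresh antigen and another T-cell vial, counting live cells after an overnight rest.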